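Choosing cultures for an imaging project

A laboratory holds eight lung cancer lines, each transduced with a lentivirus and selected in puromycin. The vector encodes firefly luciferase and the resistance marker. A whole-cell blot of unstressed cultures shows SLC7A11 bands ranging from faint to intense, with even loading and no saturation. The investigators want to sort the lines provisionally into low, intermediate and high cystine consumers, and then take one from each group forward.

Most people would begin by ranking the bands, and here that is a sound choice. Among cancer lines expressing their own SLC7A11, abundance broadly tracks cystine uptake.

The reading becomes unreliable when some of the SLC7A11 comes from an introduced construct. Such protein tends to yield less transport for a given band, probably because it must compete with other transporters for SLC3A2, the partner needed to reach the plasma membrane. Those cells have to be matched to natural lines by measured uptake. This vector, however, supplies only luciferase and drug resistance. Every SLC7A11 band on the blot is endogenous, so the ordinary comparison applies.

Subtract local background from each band and divide by the total protein signal in its lane. Express each value relative to a common sample on the same membrane, then average across independent lysates. Order the lines and choose one from the bottom, one from the middle and one from the top. Treat close neighbours as ties, since the relationship supports broad groups rather than exact transport rates.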